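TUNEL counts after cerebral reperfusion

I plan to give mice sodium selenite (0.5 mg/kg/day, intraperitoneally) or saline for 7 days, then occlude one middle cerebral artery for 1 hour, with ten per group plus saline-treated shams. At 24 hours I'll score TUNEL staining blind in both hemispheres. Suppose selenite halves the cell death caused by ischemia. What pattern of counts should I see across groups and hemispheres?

Let's start with the dose, since selenium has a narrow safety margin and toxicity could kill brain cells or selectively remove the sickest mice. For a 25 g mouse, we're giving 12.5 μg of sodium selenite daily, or about 6 μg of selenium, against roughly 0.5–1 μg from chow. That should more than saturate selenoprotein synthesis. However, acute lethality takes roughly ten or more times our daily dose, and excess selenium is methylated and excreted between injections. The brain also regulates its selenium tightly. We might see slightly slower weight gain, but deaths or TUNEL labelling sufficient to distort a twofold effect are unlikely. The treated animals' contralateral hemispheres give us a check on direct neurotoxicity.

Next we can compare the clocks. DNA fragmentation develops over hours and is abundant by 24 hours, while bulk clearance of dead cells takes days. We should therefore catch plenty of labelled cells, although we're measuring protection at that time rather than final survival.

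So we expect high counts in the occluded hemisphere of saline mice, concentrated in the striatum and adjacent cortex, and about half that excess over background with selenite. Both contralateral hemispheres and both sides of the shams should be near zero. As an illustration, if background is 2 cells per field and saline stroke gives 100, selenite should give about 51, still well above sham. We should sample matched anatomical fields across the territory, because protection may shrink the lesion's edges while leaving its core densely labelled.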